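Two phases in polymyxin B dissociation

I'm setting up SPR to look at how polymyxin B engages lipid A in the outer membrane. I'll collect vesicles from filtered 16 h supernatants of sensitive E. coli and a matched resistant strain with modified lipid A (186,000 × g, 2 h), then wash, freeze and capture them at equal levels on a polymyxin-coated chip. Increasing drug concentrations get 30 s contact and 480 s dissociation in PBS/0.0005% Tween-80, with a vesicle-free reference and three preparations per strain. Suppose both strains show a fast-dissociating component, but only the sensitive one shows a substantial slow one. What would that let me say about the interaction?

SPR follows the mass of drug retained on the vesicles, so fast and slow dissociation indicate loosely and tightly held populations. Polymyxin B is first attracted to negative charges on lipopolysaccharide, and close engagement with lipid A phosphates then helps its hydrophobic parts insert. Resistance modifications typically mask those phosphates.

Vesicles can differ from the cell surface in protein content, curvature and lipid packing, so it is fair to ask whether they could create this pattern. They do, however, bud from the outer membrane with their strain's lipopolysaccharide facing outward, which is the target you want to study. Both sets come from matched strains, are processed identically and are captured equally. Shared vesicle properties might shift the exact rates, but are unlikely to produce a substantial slow phase in only one strain across three preparations.

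You could therefore say that polymyxin B associates transiently with both membranes, and that lipid A modification largely prevents it from forming a long-lived bound state. The fast component fits superficial electrostatic binding, and the slow one fits tighter lipid A engagement with insertion, although those structural assignments are inferred from the kinetics. Resistance here goes with a loss of stable retention while initial contact persists.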